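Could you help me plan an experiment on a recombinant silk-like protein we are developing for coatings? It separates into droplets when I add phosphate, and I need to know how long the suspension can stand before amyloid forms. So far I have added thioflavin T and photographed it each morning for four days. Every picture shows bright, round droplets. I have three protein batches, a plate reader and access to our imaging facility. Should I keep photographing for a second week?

Switch to recording thioflavin T (ThT) fluorescence from the whole suspension, take the half-time of its rise, and confirm fibrils by electron microscopy. Droplets can glow from birth, probably because their viscous interior hinders the dye's rotation, and then look unchanged while amyloid accumulates. Your suspension may already have converted.

1. Prepare all three batches with 10–20 µM ThT in a sealed plate at your working temperature. From the moment you add phosphate, read every 15 minutes at 440 nm excitation and 485 nm emission. Keep agitation identical, and choose a gain at which preformed fibrils stay on scale.
2. Subtract a blank of buffer and dye. If you have a variant that forms droplets but no fibrils, run it to measure drift.
3. For wells that climb clearly above drift, calculate f(t) = (F(t) − F0)/(Fplateau − F0), with F0 taken from the fresh suspension. Report the time at which f = 0.5 for each batch.
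4. Look at every trace. Two phases need two half-times, a trace still climbing needs longer, and a flat one means no conversion was detected.
5. Compare fresh and aged material by negative-stain electron microscopy. A sustained rise with new, unbranched fibrils counts as conversion. Do not also demand brighter droplets or detergent resistance.
6. Check that adding preformed fibrils shortens the half-time, and that fibrils also form without dye.

Set your standing time before the rise begins, since conversion is well under way by the half-time. That point marks half the signal change, which need not be half the protein.

Keep the photographs as a record of morphology. Evidence for unchanged brightness is limited and your material may brighten, so compare images with the curve to find out. The curve cannot locate fibrils inside or outside droplets, and if your fibrils bind ThT poorly, you will need an electron microscopy time course.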